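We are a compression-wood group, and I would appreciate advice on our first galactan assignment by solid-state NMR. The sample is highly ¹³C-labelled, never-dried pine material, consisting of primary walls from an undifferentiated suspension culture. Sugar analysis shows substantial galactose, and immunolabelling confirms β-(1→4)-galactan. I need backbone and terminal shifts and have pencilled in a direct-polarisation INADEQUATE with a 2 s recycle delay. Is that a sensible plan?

Your sample consists of hydrated primary walls, and that makes your plan the right one. Galactan becomes difficult in the lignified secondary walls of compression wood, where it is relatively immobile and disordered even without drying. That material calls for short-mixing spin diffusion and subtraction of opposite-wood slices. In walls like yours, galactan forms mobile pectic side chains with narrow lines.

Keep the sample wet as you pack it, and take a quick 1D direct-polarisation spectrum with the 2 s delay during setup. Expect sharp galactan signals near 105 and 78.5 ppm. Then run your INADEQUATE as planned. Fast recycling favours the mobile chains and suppresses slowly relaxing cellulose.

Bonded carbons appear as pairs sharing a double-quantum frequency equal to the sum of their shifts. Start at C1 near 105 ppm and follow the pairs through to C6 near 62 ppm. The backbone path passes through C4 near 78.5 ppm, while the terminal path has its C4 near 69.5 ppm. Check that each path is continuous before entering it in your table.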